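TEV protease is used to cut engineered proteins at a chosen site, often inside living cells. Designers consult test-tube tables of acceptable site changes. Yet a change tolerated there can almost stop cutting in cells when a folded domain adjoins the site, probably by compounding poor access. Performance figures belong to the conditions that produced them.

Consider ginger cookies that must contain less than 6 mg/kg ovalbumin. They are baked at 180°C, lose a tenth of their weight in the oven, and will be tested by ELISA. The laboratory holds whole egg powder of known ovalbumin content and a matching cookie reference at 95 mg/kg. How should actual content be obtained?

The reference, like the tables, describes conditions other than those of interest, and would project its own efficiency onto them. The mechanisms need not be related. Egg recovery from cookies is about 80% at such high levels but can be near 40% at this limit, for no established reason. Borrowing the higher figure would halve the result and favour release.

Calibrate instead with baked references surrounding the limit: 0, 3, 6, 12 and 30 mg/kg. A kilogram of dough yields 0.9 kg, so the 6 mg/kg level needs 5.4 mg of ovalbumin, added as diluted egg premix. Extract references and samples together, and interpolate. If the 3 and 6 mg/kg references read 1.0 and 2.5, a sample reading 2.0 contains 5.0 mg/kg.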